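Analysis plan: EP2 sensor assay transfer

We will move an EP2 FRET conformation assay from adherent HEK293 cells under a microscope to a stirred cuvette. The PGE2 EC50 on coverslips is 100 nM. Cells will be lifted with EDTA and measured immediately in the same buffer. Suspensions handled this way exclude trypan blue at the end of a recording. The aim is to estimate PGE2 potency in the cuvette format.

We will centre the concentration series on the existing EC50, using nine half-log points from 1 nM to 10 µM and a vehicle control.

A higher range would be warranted if the cells were permeabilized or fragmented. Prostanoid receptors can then lose affinity despite matched buffer and an unamplified sensor, and one would plan for an EC50 roughly 10 to 30 times higher in membranes. That effect is inconsistent between laboratories, and anyone using broken cells should check it against intact controls. Our suspensions exclude trypan blue, so their plasma membranes are intact and no such allowance is needed.

We will subtract the vehicle response from each change in FRET ratio, inspect the raw amplitudes, and confirm a plateau before normalizing. Each independent experiment will be fitted with a four-parameter logistic curve. We will report the mean pEC50 with its 95% confidence interval, labelled as a value for intact cells in suspension.

This estimate will be compared directly with the coverslip value, without any correction factor.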